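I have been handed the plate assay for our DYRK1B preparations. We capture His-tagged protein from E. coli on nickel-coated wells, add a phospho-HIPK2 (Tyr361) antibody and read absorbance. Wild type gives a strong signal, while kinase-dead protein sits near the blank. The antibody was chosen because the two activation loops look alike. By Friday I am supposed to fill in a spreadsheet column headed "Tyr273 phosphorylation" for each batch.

What could produce color in these wells? Any phosphotyrosine the antibody accepts. The dead protein lacks them all, so its low reading cannot single out Tyr273. I was inclined to trust the similar loops, but this same antibody recognizes bacterial DYRK1A even with its activation-loop Tyr321 changed to phenylalanine. I don't know whether DYRK1B behaves likewise.

Above all, then, I need Y273F, grown alongside the other two. I'll probe parallel wells with our antibody, a general phosphotyrosine antibody and one for total DYRK1B. For each phospho-reading, I'll subtract the dead protein's background and divide by total, skipping wells where total is barely detectable.

If Y273F still reacts, the assay isn't site-specific. I can't rescue it by subtracting Y273F from wild type, since their activities may differ. If Y273F goes blank, I need to see that it still autophosphorylates elsewhere, or I may have simply made a second dead kinase. An unclear result calls for tandem mass spectrometry.

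For Friday, I'll rename the column "Tyrosine autophosphorylation, residue unassigned." That still tells us which batches folded into active enzyme.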